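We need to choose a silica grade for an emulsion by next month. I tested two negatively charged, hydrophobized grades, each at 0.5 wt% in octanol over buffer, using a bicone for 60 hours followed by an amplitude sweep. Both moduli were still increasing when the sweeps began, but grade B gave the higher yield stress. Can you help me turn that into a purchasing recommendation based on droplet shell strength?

Hold the order, because B may simply settle faster. Octanol absorbs water, which appears to let charged particles clump and fall onto an interface they would otherwise avoid. Your sweeps may have broken a sediment, whose strength says little about droplet shells. Repeating them in presaturated oil could bring the clumping forward.

First, leave each grade for 60 hours in dry, partly wet and saturated octanol, plus dry octanol over buffer. Use your cell's material and filling depth. Watch for haze and measure the mass concentration lost, Δc. The deposit is roughly ΔcH/(0.6ρd) monolayers, where H is oil depth, ρ is particle density and d is diameter. Evidence for this mechanism is limited, so use these samples to find your own time limit. If water drives settling, compare the grades in dried oil before deposits develop, and discard the late yield stresses.

Next, look for lowered pendant drop tension against a particle-free blank at several pH values, excluding impurities. Unchanged tension, haze and a climbing modulus together indicate probable sedimentation.

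Finally, make emulsions with both grades and choose on their stability. Vigorous mixing can attach particles that never adsorb spontaneously.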